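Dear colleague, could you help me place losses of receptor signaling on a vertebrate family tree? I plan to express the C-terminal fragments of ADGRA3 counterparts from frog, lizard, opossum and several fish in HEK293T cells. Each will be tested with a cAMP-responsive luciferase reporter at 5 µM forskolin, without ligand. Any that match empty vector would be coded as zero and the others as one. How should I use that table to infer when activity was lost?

Your inferred losses will depend most on whether the zeros are real, so settle those first. In HEK293T at 5 µM forskolin, the overexpressed ADGRA3 fragment that has been characterized reads almost like vector despite being active. Its Gs-dependent stimulation of cAMP production offsets its Gi/o-dependent inhibition. Your species' versions need not share that balance, but any that do would appear on the tree as false losses.

1. Titrate every construct at 0, 5 and 50 µM forskolin for five hours, keeping the protocol identical. Run all conditions with and without the S1 subunit of pertussis toxin, which uncouples the Gi/o family except Gz.

2. For 96-well plates, combine 0–100 ng receptor DNA, 30 ng reporter and, where needed, 10 ng S1 plasmid. Fill to 140 ng per well with vector. Divide each reading by the vector reading for the same total DNA and treatment.

3. Include known Gs and Gi receptors, and verify that each fragment reaches the cell surface. Code poorly expressed constructs as missing data.

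4. Treat a reversal of direction, or a rise that emerges with S1, as masked activity. Confirm it in Gαs/olf knockout versus parental cells at 5 µM. If you use HEK293A, expect the knockout's forskolin response to be about a tenth as large. Calibrate the parental line too, because the characterized fragment gives net stimulation there at 5 µM.

5. If a construct gives only a rise that S1 leaves intact, test for Gs with the knockout. If it gives only suppression that S1 removes, record Gi/o activity and use its clearest condition for repeats.

6. Reserve zero for well-expressed constructs that remain flat everywhere while the controls work. Define it as no detectable ligand-independent Gs or Gi activity in this assay.

Then reconstruct ancestral states on your species tree by parsimony or maximum likelihood. Code the masked constructs as active, and propose losses only on branches supported by the zeros from step 6.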